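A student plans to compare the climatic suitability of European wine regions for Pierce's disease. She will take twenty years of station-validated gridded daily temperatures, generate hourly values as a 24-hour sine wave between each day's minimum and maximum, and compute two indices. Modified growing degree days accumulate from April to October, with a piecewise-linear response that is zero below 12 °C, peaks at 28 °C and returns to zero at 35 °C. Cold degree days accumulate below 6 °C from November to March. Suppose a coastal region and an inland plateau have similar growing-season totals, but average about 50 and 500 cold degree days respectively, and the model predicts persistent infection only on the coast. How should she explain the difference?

The two indices represent opposing processes. Xylella fastidiosa multiplies in the vine during warm weather, while winter cold reduces the population and can cure the plant. With similar growing-season totals, the difference in the model must come mainly from winter, provided that the contrast is not an artefact of reconstructing hourly temperatures.

Real days are not sinusoidal, since warming is usually faster than cooling and winter nights are long. Station validation of daily extremes does not check that shape. Nor would the error cancel exactly between regions. The plateau has a wider daily range and probably more hours near the 35 °C cutoff, while the coast only occasionally dips below 6 °C, making its small cold total proportionally sensitive to the assumed curve.

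The gap, however, is 450 degree days over about 150 days, equivalent to an extra 3 °C below the threshold around the clock for the whole winter. A curve anchored to the correct minimum and maximum typically misses the daily mean by some tenths of a degree, giving a rough seasonal error of tens of degree days, perhaps approaching 100 inland. Even doubling the coastal total and removing 100 from the plateau leaves a fourfold contrast. Growing-season errors are likely to be a few to roughly ten percent, enough to move a marginal boundary but unlikely to offset such different winters.

She should explain the difference as winter curing. Both regions permit similar summer multiplication, but mild coastal winters let infections carry over and become chronic, whereas plateau winters reduce bacterial populations enough for vines to recover. This is a prediction of climatic suitability, and actual establishment would also require introduction of the bacterium and a competent vector.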